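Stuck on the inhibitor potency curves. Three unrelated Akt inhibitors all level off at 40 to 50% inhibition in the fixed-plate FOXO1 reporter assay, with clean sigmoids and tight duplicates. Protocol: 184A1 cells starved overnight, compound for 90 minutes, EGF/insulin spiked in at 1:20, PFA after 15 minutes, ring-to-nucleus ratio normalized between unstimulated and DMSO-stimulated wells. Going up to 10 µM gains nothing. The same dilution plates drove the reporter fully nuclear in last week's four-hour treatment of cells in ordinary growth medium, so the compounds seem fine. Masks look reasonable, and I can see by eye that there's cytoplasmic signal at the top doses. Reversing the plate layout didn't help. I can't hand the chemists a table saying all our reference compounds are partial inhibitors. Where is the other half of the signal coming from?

My bet is that you're fixing too early. For roughly an hour after starved mammary cells get EGF/insulin, FOXO1 reporter export can be partly Akt-independent, probably through other kinases. SGK and ERK/RSK are unconfirmed candidates. Three matching plateaus suggest you've fully inhibited Akt's share, while last week's cells had no such burst.

Timing may differ in 184A1, so fix at 15, 60, 90, 120 and 240 minutes with DMSO or two top-dose inhibitors, plus unstimulated controls. Rerun the curves once inhibited wells return to baseline while DMSO stays high, probably at 90 to 120 minutes.

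If the plateau persists, blot for pPRAS40 T246. Remaining signal suggests residual Akt and calls for less stimulus or a four-hour preincubation. Its loss supports another kinase, so test EGF and insulin separately, adding 100 nM trametinib or 5 µM GSK650394 for SGK to the Akt inhibitor. If insulin alone gives full inhibition, use that. Otherwise, use last week's growth-medium format.

Meanwhile, give the chemists provisional relative IC50s, noting that the shared plateau probably reflects assay timing.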